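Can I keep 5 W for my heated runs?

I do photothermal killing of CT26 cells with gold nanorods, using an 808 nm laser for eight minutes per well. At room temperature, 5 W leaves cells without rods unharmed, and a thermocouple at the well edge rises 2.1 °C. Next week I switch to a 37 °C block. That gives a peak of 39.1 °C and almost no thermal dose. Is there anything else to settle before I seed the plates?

**Best answer:** Yes, the power. Assume 5 W will now damage your controls. Warming the plate can lower the tolerated power roughly three- to fivefold, so you may end up around 1–1.7 W.

Your sum treats the edge reading as the cell temperature. Cells in the beam may run hotter, and they now start only a few degrees from injury. That explanation is unproven, and the factor may differ on your rig, so measure it.

Put cells without rods on the block and try 0, 0.5, 1, 1.5, 2 and 2.5 W for eight minutes, in your final plate and volume. Keep those lowest settings, as they may be the only safe ones. A day later, divide each blank-corrected metabolic signal by that of equally warmed dark wells. Add cell counts and a death stain. Stay below the first drop, with at least 90% viability over three runs.

Then load a nontoxic rod concentration, wash, and compare no treatment, light, rods and both. Only the last should lose viability, and killing may still be strong.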